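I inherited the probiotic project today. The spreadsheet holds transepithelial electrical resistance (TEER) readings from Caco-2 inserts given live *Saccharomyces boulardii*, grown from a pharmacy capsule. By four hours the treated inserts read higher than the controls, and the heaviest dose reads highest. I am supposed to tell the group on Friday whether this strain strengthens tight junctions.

Most people would plot resistance against dose and call it strengthening. But live yeast raise TEER nonspecifically for about six hours, possibly just by settling, and that can hide loosening junctions. I need to measure dye passage.

I'll add 1 mg/mL Lucifer Yellow apically with the yeast and read basal fluorescence at baseline, then hourly for at least seven hours. I'll divide the treated gain by the control gain and multiply by 100. Results reliably under 100 support strengthening, and those over 100 indicate leakage. Until then, I can't say what the junctions did.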